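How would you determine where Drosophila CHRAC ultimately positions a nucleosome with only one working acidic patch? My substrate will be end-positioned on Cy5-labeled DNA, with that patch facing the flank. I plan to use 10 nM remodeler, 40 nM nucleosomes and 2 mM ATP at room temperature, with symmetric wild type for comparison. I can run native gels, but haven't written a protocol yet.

**Best answer:** You want an eventual outcome from an altered substrate, and it will be tempting to stop when the control does. Whenever the fast case decides the finishing time, slower cases seem to lack abilities that they have. Worm odor assays probably suffer from this: touch-insensitive mutants clump after washing and lose travel time, which can read as weak attraction.

What you could miss is sliding through the center toward the opposite end. With the closely related ACF at your concentrations, that takes overnight to days, with slow equilibration the likely reason. I'd suspect it for CHRAC too, though you'll need to measure the timing.

With fewer remodelers than nucleosomes, a steady centered band may be just an intermediate. Take several points in the first hour, then 4, 17, 48 and 90 hours, carrying a no-ATP sample to the end. Set up 100 nM CHRAC as well, sampled from 15 seconds, which should expose the destination sooner. Believe an endpoint only when late samples several-fold apart in time match each other and that reaction. Then map it by histone-DNA cross-linking, since gel mobility can't tell the two ends apart.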